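Plant geneticists score stunting to find families that resist a wilt fungus. Yet in Arabidopsis the least stunted families can be the most heavily colonised. Development time probably links the two, since fast developers tend to keep their height while admitting more fungus. Choosing the healthiest-looking plants can therefore favour susceptibility.

Biochemists measure a protein in cell extract by how much it slows the tumbling of a fluorescent probe. DNA and RNA also raise the reading, probably by thickening the liquid, so an extract can seem to contain a target that it lacks. In both cases, something incidental contributes to a score and is credited to the property of interest.

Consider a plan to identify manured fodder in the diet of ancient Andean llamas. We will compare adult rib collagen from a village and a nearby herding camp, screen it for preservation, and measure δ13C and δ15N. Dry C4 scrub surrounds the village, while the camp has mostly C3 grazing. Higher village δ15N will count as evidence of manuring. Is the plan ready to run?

These herds differ in more than husbandry, and any other contributor to their score will be mistaken for it. Here δ15N corresponds to plant height or the probe's reading, and C4 intake to development speed or nucleic acid. If the scrub is naturally enriched, village llamas will seem to have eaten manured crops. Nucleic acid can be digested away, but a past diet must be allowed for by calculation.

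The plan needs a forage baseline. In semi-arid northern China, wild C4 herbs run about 2.3‰ above coexisting C3 herbs, and roughly 1–5‰ depending on species. Findings elsewhere are mixed, so for the Andes this is only a suspicion. Measure both plant types within the same unmanured plots, weighting species by likely intake. Multiply the offset by the herds' difference in C4 fraction, estimated from δ13C, and subtract it. Only a clearly positive remainder makes manuring a candidate.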